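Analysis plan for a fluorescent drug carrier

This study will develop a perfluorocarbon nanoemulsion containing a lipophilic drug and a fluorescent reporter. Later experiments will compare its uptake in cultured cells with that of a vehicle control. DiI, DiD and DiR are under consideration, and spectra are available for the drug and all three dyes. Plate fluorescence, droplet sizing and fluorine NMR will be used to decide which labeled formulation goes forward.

The primary criterion will be whether loading the drug changes reporter brightness. Spectra cannot settle this, since both compounds concentrate in a thin oil and cosolvent layer and may interact without spectral overlap. Curcumin, for example, dims DiD in crown ether/olive oil emulsions but has essentially no effect on the homologous DiR. For curcumin, we will therefore anticipate a lower DiD curve and evaluate DiR first. This ranking has a narrow evidence base and no established mechanism, so every candidate will be measured.

1. Each dye will be formulated with and without drug in independent batches. Oil, cosolvent and processing will be identical within pairs, because oil content itself affects DiD brightness.

2. Resuspended samples will be read in triplicate, undiluted and through twofold water dilutions to 1:16, at constant gain. Excitation/emission settings will be 549/565 nm for DiI, 644/665 nm for DiD and 750/780 nm for DiR.

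3. The primary endpoint will be R = (loaded − blank)/(drug-free − blank) at each dilution. Linearity will not count as compatibility, since drug and dye remain together in diluted droplets.

4. A reporter will qualify when R agrees with 1 within between-batch variation. Failing that, each formulation will be calibrated separately so that dimming is not reported as reduced uptake.

5. Thermal loss after 72 hours at 37 °C will be reported separately as 100 × (1 − warmed/refrigerated), from same-day readings. DiD and DiR are expected to fade. DiI's tolerance of warming will not exempt it from the primary criterion.

6. Settling will be assessed from top-layer droplet size and fluorine NMR signal before and after resuspension.

Any change in composition will trigger a new paired comparison. Equal brightness inside cells will not be assumed from these results.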